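Dear student,

Anyone testing mice would suppose that an animal which hangs from an upturned cage top for the full minute has normal strength. But impaired mice can manage it too, probably by keeping quiet and using their tails and hind paws as hooks. The stopwatch gives them full marks.

Biochemists make a similar assumption about pumps that close on ATP and reopen after breaking it down. They disable the breakdown and expect permanent closure, yet some mutants reopen just as soon by running the closing movement backwards. In each case a substitute process keeps the number looking normal. I thought of both on reading your proposal.

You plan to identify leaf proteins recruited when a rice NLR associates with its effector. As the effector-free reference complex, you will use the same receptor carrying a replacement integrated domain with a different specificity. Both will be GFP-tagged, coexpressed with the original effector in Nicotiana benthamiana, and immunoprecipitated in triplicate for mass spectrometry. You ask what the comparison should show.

You too are withdrawing one means to an end and counting on the end to vanish, which it won't if a substitute exists. The native domain is the mouse's grip, and the rest of the receptor may be its tail. Your reference could contain effector and its companions, so subtracting it would erase proteins you hope to find.

Be prepared for effector peptides in both samples. Some rice NLRs keep bringing down their original effector through regions outside the swapped domain, even when it doesn't detectably bind the purified replacement or set off a response. How strongly yours will do so needs testing. Include a domain-deleted receptor in your very first pilot, and blot all three pull-downs for effector. Separately, score cell death with the helper NLR to judge the switch. If the chimera responds only to its new effector but retains the old one, treat it as an unactivated reference that still contains effector.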